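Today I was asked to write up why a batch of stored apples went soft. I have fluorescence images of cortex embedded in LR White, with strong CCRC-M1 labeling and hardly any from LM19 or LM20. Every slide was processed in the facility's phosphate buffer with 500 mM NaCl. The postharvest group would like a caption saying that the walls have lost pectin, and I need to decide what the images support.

I cannot write that caption yet. Rat LM antibodies can bind unreliably at 500 mM NaCl even while mouse CCRC antibodies shine. Before blaming the fruit or the secondary, I will relabel using 100 mM NaCl for all LM washes and the secondary dilution. The advice comes from one lab's Arabidopsis work, so I will run adjacent apple sections at 500 mM, with everything else matched and positive tissue and no-primary controls in both buffers. If specific labeling comes back at 100 mM, salt was limiting and the LM images need replacing.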